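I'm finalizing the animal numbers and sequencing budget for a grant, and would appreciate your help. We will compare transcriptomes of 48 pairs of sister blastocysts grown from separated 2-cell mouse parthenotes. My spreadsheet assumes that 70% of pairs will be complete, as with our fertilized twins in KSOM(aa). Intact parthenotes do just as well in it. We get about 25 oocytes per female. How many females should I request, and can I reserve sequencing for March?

Both decisions hang on the 70%, which your data don't support for these embryos. KSOM(aa) can sustain fertilized twins and intact parthenotes yet yield very few parthenogenetic twins. You could exhaust your animal allowance with most libraries unmade.

Request a small first phase. Make SAGE 1-Step your provisional medium and compare it with a second commercial single-step human IVF medium, such as Global. Assign some 25 split parthenotes to each from pooled activations, include intact controls, and count complete blastocyst pairs three days later. You can add KSOM(aa), as its failure is documented in only one setting, with homemade medium and atmospheric oxygen.

For the second phase, state this rule: females = 48/(25 × a × s × q × r). Here a is diploid 2-cell yield, s is pair survival, q is the lower confidence bound on the complete-pair fraction, and r is recovery through library preparation.

For illustration, if a × s × r were 0.64, you would need six females at q = 0.5 but sixty at q = 0.05. Confirm March once you have measured q.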